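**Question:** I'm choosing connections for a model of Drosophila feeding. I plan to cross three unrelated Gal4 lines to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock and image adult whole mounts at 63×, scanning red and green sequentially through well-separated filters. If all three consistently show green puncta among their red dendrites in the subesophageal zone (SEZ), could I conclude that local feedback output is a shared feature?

**Best answer:** Many would ask about bleed-through, but your sequential scans and filters address that. I'd look instead at the one component that all three experiments trust to be off unless activated. "Off" often means merely low, and a sensitive readout can make a little look like a lot. Cells with supposedly dead calcium channels can keep producing calcium spikes, probably because an undetected trickle still enters.

Your trickle would be marker made in cells without Gal4. It would add apparent outputs to all three cell types, and your model would gain connections that might not exist. This particular reporter can give aberrant green SEZ staining across unrelated drivers. Gal4-independent expression is the probable explanation, though it hasn't been directly established.

So no, and a recurring pattern should actually increase your suspicion. Cross that stock to flies without Gal4, process the progeny with your samples, and keep the imaging settings identical. Accept only puncta that clearly exceed those controls and lie on separately mapped branches in single optical sections. Until then, report that the labeling suggests SEZ input, mention the puncta, and describe local output as unproven.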